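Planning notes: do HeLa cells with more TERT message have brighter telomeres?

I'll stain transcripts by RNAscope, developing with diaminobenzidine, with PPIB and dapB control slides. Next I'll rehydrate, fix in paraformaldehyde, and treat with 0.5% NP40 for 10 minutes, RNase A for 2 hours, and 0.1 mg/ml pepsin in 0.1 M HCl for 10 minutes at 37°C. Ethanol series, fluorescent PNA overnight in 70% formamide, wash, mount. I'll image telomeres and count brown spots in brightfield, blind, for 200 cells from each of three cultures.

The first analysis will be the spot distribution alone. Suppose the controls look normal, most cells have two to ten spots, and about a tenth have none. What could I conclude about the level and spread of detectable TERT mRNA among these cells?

Let's follow one spot through the procedure, since we count it only after some harsh treatment. RNase A will destroy the transcript, but by then its position is recorded as an insoluble DAB polymer. Paraformaldehyde fixes the surroundings, NP40 extracts lipids, and neither ethanol nor formamide dissolves the deposit. Brief acidic pepsin digests some protein but should leave DAB in place. To create false zeros, these steps would have to remove every deposit from a cell while leaving the cell behind, which is unlikely, especially if PPIB slides look normal after the same processing.

Next we ask whether the blank cells are a separate population. With a rough mean of four or five spots, Poisson sampling alone gives about 1 to 2% zeros. A tenth therefore suggests extra variation, but transcriptional bursts, cell size and cell cycle can readily supply that, and detection is incomplete. We don't need a permanently silent subset.

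DAB can also absorb fluorescence or obstruct PNA access nearby. A few small deposits should affect few telomeres, and although we should check overlapping signals in the later brightness comparison, this cannot change the brightfield counts.

We can conclude that detectable TERT message is low and variable, with about 90% of cells positive, most showing two to ten spots, and about 10% having none detected at fixation. Each spot approximates one detected transcript. Those counts stand, though they don't establish that the blank cells never express TERT or lack telomerase.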